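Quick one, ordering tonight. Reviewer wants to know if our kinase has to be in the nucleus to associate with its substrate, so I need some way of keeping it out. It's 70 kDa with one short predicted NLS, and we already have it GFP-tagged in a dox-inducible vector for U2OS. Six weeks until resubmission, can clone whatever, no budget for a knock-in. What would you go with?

I'd mutate the NLS and add a strong nuclear export signal, such as the one from PKI, to your existing construct. At nearly 100 kDa with GFP, the kinase should diffuse in poorly, and the NES covers you if the prediction is wrong or it rides in with a partner. Change the key lysines and arginines to alanine, and put the NES on an exposed end with a short linker.

Tonight, order primers or fragments for the NLS mutant, the NES fusion and the combination. Also make the NLS mutant with SV40 NLS added elsewhere. Lost binding could mean you mutated the docking site, and rescue won't rule that out, since SV40 might substitute in binding too. So if the NLS fits K-(K/R)-X-(K/R), also change only X, to alanine and to something milder. Import usually survives, and a nuclear mutant that loses association implicates the motif beyond import. Retained association leaves that open.

Screen by transient transfection in week two, then use the lowest useful dox dose, titrating about 10 to 1,000 ng/mL for 24 hours. Measure nuclear to cytoplasmic ratios by confocal, with and without leptomycin B at 10 to 20 nM for three hours. Nuclear accumulation means the construct still shuttles and could meet its substrate in transit. If the NES fusion stays out and loses association, lead with that, since its NLS is intact. Otherwise, use the NLS mutant alone if it stays out.

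Compare association by GFP co-IP at matched expression, with wild type and GFP alone as controls. Proteins can bind after lysis, so back it up with proximity ligation in interphase cells, and order those reagents now too. Check that the mutant retains kinase activity and the substrate hasn't moved. Transients or selected pools should leave time for three repeats.

If the kinase still gets in, tether it to the outer mitochondrial membrane with an N-terminal TOM20 anchor, leaving the NLS intact. That excludes it more firmly but also restricts its access to soluble partners, so I'd clone it in parallel as a backup.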